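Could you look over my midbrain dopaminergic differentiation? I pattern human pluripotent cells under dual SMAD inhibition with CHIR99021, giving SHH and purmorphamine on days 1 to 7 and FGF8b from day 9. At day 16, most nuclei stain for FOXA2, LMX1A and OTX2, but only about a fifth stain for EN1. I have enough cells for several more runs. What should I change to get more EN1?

FOXA2, LMX1A and OTX2 become widespread before midbrain identity is complete, so high counts cannot tell you that Hedgehog stimulation has finished its job. Continuing purmorphamine can markedly raise the EN1 fraction while those three stay flat. Test your day 7 withdrawal first.

1. Give sister wells 2 µM purmorphamine from day 1. Stop on day 7 in one set and continue to day 16 in the other.
2. Match everything else, including SHH, CHIR, FGF8b and harvest day, and run at least three differentiations.
3. Count EN1/LMX1A double-positive cells among all nuclei, since extra transcript need not mean extra positive cells.
4. Adopt the schedule that consistently scores highest while preserving FOXA2 and OTX2.
5. Exclude anterior hindbrain by confirming OTX2 co-expression and low GBX2 and KROX20. After maturation, check that TH-positive neurons retain EN1 and FOXA2.

The evidence for this effect is limited, so let your own counts decide. If EN1 stays low, examine CHIR next, because adjusting FGF8b alone is unlikely to be enough.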